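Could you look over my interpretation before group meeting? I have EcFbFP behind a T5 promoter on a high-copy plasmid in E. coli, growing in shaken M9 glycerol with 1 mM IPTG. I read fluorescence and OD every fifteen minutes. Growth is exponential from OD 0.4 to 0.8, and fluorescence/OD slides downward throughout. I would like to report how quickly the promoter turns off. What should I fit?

Hold off on fitting a shutdown rate. Strongly expressed EcFbFP can lose fluorescence/OD in minimal medium, especially glycerol, while the promoter stays steady. Degradation contributes, and flavin shortage may too, though that is unproven.

Rebuild with iLOV, and make a YFP version with the same promoter, plasmid and strain. Grow both aerobically beside your original in M9 glycerol with 1 mM IPTG. Subtract the fluorescence/OD of nonexpressing cells, then compare exponential-phase trends. Attribute the decline to the promoter only if YFP shares it. If iLOV and YFP stay level, drop EcFbFP.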